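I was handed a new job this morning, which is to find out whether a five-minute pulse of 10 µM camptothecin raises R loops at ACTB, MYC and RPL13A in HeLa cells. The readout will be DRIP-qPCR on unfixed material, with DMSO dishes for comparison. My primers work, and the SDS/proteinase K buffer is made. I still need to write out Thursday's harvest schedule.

My instinct is to lyse instantly, but topoisomerase I will still be trapped on cut DNA. SDS would make those nicks permanent, probably letting neighboring hybrids unwind during extraction. My DMSO dishes would largely escape this, so I could miss a real rise.

I'll therefore rinse every dish with PBS and give it 15 minutes in drug-free medium at 37°C to reseal before I add lysis buffer. That timing is only a starting point, so I'll also lyse a set immediately and see whether waiting increases the treated-to-DMSO ratio.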